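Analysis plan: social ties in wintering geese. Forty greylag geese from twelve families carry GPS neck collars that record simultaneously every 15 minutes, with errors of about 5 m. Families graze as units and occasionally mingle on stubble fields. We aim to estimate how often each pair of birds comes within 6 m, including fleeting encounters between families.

Tracks smoothed one bird at a time need not pass through the recorded positions, so relatives observed together can be predicted apart. This can erase more contacts than interpolation discovers.

We will predict minute-by-minute positions from continuous-time movement models and score each quarter-hour positive if any minute is close. Because offsets persist, this rule may not rescue observed contacts. Every pair's daily rate will therefore be compared with its raw rate, within and between families. Predictions will identify rare encounters, and raw rates will accompany any reduced family rates.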